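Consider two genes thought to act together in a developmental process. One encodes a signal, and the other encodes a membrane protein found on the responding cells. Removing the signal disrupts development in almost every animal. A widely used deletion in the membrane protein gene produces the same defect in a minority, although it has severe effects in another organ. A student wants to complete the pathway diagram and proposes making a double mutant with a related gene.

**Question 1. What does the proposal take for granted, and how should the student check it?**

It assumes that the deletion eliminates the protein. Alleles treated as null for years can leave enough to conceal most of a gene's contribution. The severe defect elsewhere is no assurance, because that organ may simply need more protein.

The student should inspect what is deleted, being especially wary if transcription is impaired but the coding sequence survives. Next comes a blot at the relevant stage, preferably of the affected tissue, with wild type and any confirmed null to sort real bands from nonspecific ones. Antibody coverage matters, since a reagent against the C terminus will miss N-terminal fragments. Total mRNA is unreliable for this purpose. These checks can be omitted if the allele is already proven null in this setting.

**Question 2. Suppose its status remains uncertain. Which experiment deserves the resources?**

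Testing a true null of the same gene comes before work on any relative. The student should delete the coding region or disrupt an essential exon used by all isoforms, then demonstrate protein loss. Using CRISPR does not itself ensure this, because a frameshift can eliminate a long isoform and leave a short one.

Four genotypes are then scored side by side: the new null, the old deletion, the signal null and wild type. Both penetrance, meaning the proportion affected, and severity are recorded. An independent marker checks the readout, while rescue, a second null or a deficiency checks for background effects. The difference between old and new alleles can be large, but the evidence is too limited to predict it for a particular gene.

**Question 3. When does the double mutant become worthwhile?**

It becomes worthwhile if the verified null is still milder than the signal null, and it should be built with that verified allele. Worsening of a partial allele could reflect either the same pathway or a parallel one. If the two nulls match, the original discrepancy needs no redundant partner. The student can provisionally draw one pathway, while leaving direct binding and a possible co-receptor unresolved.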